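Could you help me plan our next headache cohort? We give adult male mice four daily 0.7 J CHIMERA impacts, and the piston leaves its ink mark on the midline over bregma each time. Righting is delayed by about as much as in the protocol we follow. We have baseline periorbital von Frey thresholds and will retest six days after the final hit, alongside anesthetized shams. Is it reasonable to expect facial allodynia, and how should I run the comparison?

Yes, expect thresholds clearly below sham. Borrowing a prediction becomes risky when the piston lands somewhere else, because hits about 5 mm ahead of bregma can delay righting just as much while barely changing facial sensitivity. Your marks are over bregma, and your animals, energy and timing suit this phenotype, so go ahead with the ordinary two-group design.

1. Set group sizes from the smallest drop you care about and the variability of your own von Frey measurements.
2. Randomize mice to injury or sham, with equal anesthesia and handling.
3. Habituate them to the testing enclosure, and keep the tester blind to group.
4. Fit day-six threshold = intercept + injury effect + slope × baseline threshold, using one value per mouse. Report the injury effect with its 95% confidence interval.
5. Support the result with grimace scores around day five and trigeminal Egr1 expression around day seven.

The exact size of the drop may differ between laboratories, but nothing you describe calls for extra impact groups or a change to the rig.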